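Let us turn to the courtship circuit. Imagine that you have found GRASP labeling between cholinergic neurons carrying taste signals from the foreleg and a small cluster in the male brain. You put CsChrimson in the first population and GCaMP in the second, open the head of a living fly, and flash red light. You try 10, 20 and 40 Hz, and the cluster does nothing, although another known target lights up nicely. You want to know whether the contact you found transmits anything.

It is tempting to answer no. But the rest of that brain is still running, and its inhibition can swallow the entire response. Your positive control shows only that the stimulus works.

So change the bath. Add 150 micromolar picrotoxin to block GABA-A receptors and glutamate-gated chloride channels, together with 50 micromolar CGP54626 for GABA-B receptors. Wait fifteen minutes, leave the drugs on, and deliver the same light again. Watch the dendrites at the contact, because the axons may give an ambiguous answer. Try the mixture with 300 micromolar picrotoxin as well. The recipe has little testing behind it, so check both doses in your cells.

Now, a disinhibited brain produces activity all by itself. You therefore need males without the CsChrimson driver in that same bath, and you believe only signals that follow the light and are missing from those controls.

If such signals appear, you have evidence for a suppressed functional pathway, though it may be indirect. Show the saline traces beside them. If nothing appears, the question stays open.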